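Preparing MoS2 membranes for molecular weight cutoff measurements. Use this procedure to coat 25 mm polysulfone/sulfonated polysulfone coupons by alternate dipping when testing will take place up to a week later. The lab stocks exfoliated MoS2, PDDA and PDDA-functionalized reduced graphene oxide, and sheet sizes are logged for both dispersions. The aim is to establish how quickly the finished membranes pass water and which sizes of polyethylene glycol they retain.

1. Choose the functionalized graphene sheets, sized to match the MoS2. Free PDDA appears to leave aggregates that restack.
2. Alternate polycation and MoS2 baths at 0.5 g/L and pH 7, allowing 15 minutes per layer and rinsing after each. Apply nine bilayers, since films start delaminating beyond about twelve.
3. Before storage, oven-dry the coupons for 10 minutes at 60 °C. This is the essential step. Keeping them wet throughout protects the pores but can leave the coating loose enough to drift off.
4. Move them into water when the timer rings, because full dehydration closes the support. A permeability drop near 20 percent is normal and comes mostly from the support.
5. Soak an unheated coupon too, and compare surface coverage. Only visual observations at one drying condition back this recipe, so adopt the mildest treatment that prevents peeling.
6. Determine permeability as volume/(area × time × pressure), and measure steady-state polyethylene glycol rejection before and after storage. A damaged coating can still give excellent flow.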